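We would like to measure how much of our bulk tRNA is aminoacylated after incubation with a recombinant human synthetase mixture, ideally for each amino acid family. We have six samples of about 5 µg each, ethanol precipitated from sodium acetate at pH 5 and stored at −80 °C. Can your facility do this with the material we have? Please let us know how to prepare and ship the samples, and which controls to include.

Yes, 5 µg per sample should be enough, and your storage conditions should have preserved the charging. The method I recommend is periodate-based tRNA sequencing, which distinguishes charged from uncharged molecules and reports the charged fraction for each family, usually down to the anticodon. It does not identify the attached amino acid, so suspected mischarging would need LC-MS or a labelled amino acid assay. For just a few tRNAs, acid-urea Northern blotting is simpler.

Please ship the samples on dry ice, overnight and early in the week, as pellets under ethanol. If already dissolved, keep them frozen in 10 mM sodium acetate at pH 5. Avoid Tris, warming and repeated thawing. Tell us whether they were extracted with acid phenol, and include the tRNA source, concentrations and reaction conditions.

Please include about 5 µg each of untreated input, a no-synthetase reaction and a deacylated sample (pH 9, 37 °C, 45 minutes, then reprecipitated). Bulk tRNA can arrive partly charged, so these establish what your enzymes added. A reaction lacking one amino acid is a useful specificity control, and triplicates are best for comparisons. Reserve part of each sample for an unoxidised control.

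Before shipping, please confirm scheduling, price and input requirements with us, and keep a backup aliquot if possible.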